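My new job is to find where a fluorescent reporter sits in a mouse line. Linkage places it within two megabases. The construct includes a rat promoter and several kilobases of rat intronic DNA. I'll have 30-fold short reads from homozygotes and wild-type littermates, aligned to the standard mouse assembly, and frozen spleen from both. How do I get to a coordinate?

I'll be aligning DNA to a genome that doesn't contain all of it. In that position, software often accepts the best partial match, typically a repeat, and clips what's left. Since the match always runs out at the same point, the pile looks just like a junction.

Here the unrepresented DNA is the construct, and its rat introns may contain repeats with relatives all over the mouse genome. Their reads could stack up at unaltered sites, including some inside my interval. Littermates won't expose this, as they have no construct reads to misplace. I could end up declaring the wrong gene disrupted. I don't know that this construct will misbehave, but it has the ingredients.

I'll therefore list every cluster as a candidate only, however sharp and however faithful to the reporter. From spleen DNA, I'll sequence across each with long reads, using long-range PCR from clean flanks. A wild-type sequence in homozygotes means that the site is probably intact. If one won't amplify, perhaps because it holds a long array, I'll use unamplified long reads anchored in its flanks. Then I'll build the recovered allele into the assembly and remap. I'll give a coordinate once reads cross its junctions unclipped and the other clusters have cleared.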